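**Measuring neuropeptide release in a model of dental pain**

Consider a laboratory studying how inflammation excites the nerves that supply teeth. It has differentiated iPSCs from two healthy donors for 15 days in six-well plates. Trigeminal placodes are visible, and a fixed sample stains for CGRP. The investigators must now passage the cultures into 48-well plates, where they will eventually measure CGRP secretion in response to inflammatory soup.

The flat cells around the placodes must be passaged too. They appear to sustain peptidergic fate, and cleanly picked placodes lose CGRP despite staining for it early on. Dissociate the complete culture with Accutase, seed 200,000 total cells/cm² on Matrigel in maturation medium containing 2 µM forskolin, and grow it until at least day 55. Inflammatory soup should then raise secretion roughly three- to fivefold. Because the supporting evidence is slim, verify this for each donor against vehicle wells containing equal forskolin.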